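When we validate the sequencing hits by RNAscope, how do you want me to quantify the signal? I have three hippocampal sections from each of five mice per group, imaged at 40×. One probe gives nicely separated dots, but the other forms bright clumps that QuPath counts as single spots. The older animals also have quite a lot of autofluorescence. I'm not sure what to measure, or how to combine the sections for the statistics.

Use dots per cell for the clean probe and background-corrected integrated intensity per cell for the clumpy one. The mouse is the replicate, so you have n = 5 per group.

1. Check the raw images first. Saturated clumps can't be quantified, so reimage at lower exposure if necessary. Keep acquisition settings and z-depth identical across groups for each probe.
2. Blind the files and outline the same subfields at matched levels. Detect nuclei on DAPI with a fixed expansion of about 2–3 µm, and restrict the analysis to marker-positive cells if the hit is cell-type specific.
3. Deal with autofluorescence before counting. In older mice it's mostly lipofuscin, which glows in several channels, so mask it using an empty channel and record the area excluded. Check whether your clumps appear there too. Set thresholds using dapB negative controls from both ages, then apply one rule throughout.
4. For the clean probe, use QuPath's subcellular detection and check it against manual counts in 20–30 cells per group.
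5. For the clumpy probe, sum the background-subtracted signal per cell. If there are enough isolated dots, divide by their median integrated intensity to estimate dot equivalents. QuPath's area-based cluster estimate is a reasonable fallback, though it undercounts dense clusters.
6. Average across cells, including those with zero signal, within each section, then average the three sections to get one value per mouse and subfield. Report the percentage of positive cells as a secondary measure.
7. Compare mice with Welch's t-test, or two-way ANOVA if age and treatment are crossed, and correct for multiple comparisons. Plot every mouse and give effect sizes with confidence intervals.

Try this on a couple of young and old sections before running the batch. If lipofuscin still swamps the signal, restain with that probe in far red and test a quencher such as TrueBlack, including a PPIB positive control to check signal loss and RNA quality.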